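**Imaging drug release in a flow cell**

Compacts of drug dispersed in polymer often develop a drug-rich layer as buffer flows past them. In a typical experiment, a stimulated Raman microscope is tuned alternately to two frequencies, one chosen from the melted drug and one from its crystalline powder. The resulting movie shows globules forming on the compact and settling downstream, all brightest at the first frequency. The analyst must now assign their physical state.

Brightness in the melt channel cannot establish disorder. An unreferenced polymorph may vibrate at that frequency too, and crystals can inherit the outline of their parent globule.

At successive times, test the wet compact, the flowing suspension and the downstream deposit for a lattice. Use second harmonic imaging at several polarizations for enantiopure drugs, and polarized microscopy or diffraction whenever centrosymmetric crystals are possible. Collect full spectra at the same sites. Assign a region as amorphous only when it resembles the melt throughout the spectrum and shows no detectable order.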